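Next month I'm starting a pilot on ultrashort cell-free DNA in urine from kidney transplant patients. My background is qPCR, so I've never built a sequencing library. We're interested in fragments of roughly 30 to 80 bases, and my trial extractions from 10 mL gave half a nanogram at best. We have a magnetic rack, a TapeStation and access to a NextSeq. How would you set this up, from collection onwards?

I'd use EDTA-preserved urine, Q Sepharose extraction and a single-stranded library kit such as Claret SRSLY, following its short-fragment protocol. Half a nanogram is workable, and you may have more, since standard extractions lose ultrashort DNA and double-stranded assays undercount it.

Collect 40 to 50 mL at a consistent time, avoiding the first morning void. Add EDTA immediately to 10 to 25 mM, because urinary nucleases act quickly. Keep it cold, spin within two hours at 2,000 g for 10 minutes, then spin the supernatant at 16,000 g for 10 minutes. Freeze 10 mL aliquots at −80°C.

Capture DNA from 10 to 20 mL on the resin, elute in high salt and desalt with an oligonucleotide cleanup column into about 20 µL, using low-bind tubes. The QIAamp Circulating Nucleic Acid kit's urine microRNA protocol is easier, but takes less urine and may recover less at 30 bases. Compare them using synthetic 30, 50 and 80 base spikes.

Practise on healthy urine, carrying extraction and library blanks throughout. Follow the kit's bead and isopropanol ratios exactly, since ordinary cleanups discard your targets. Use unique dual indexes, and run qPCR on a little unamplified library to choose a cycle number below plateau, probably 12 to 16. On the TapeStation, expect libraries around 165 to 220 bp and adaptor dimer near 135 bp. If dimer dominates, gel-purify the pool.

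Quantify by qPCR and sequence 2 × 50 with about 5% PhiX, aiming for 20 million pairs each. Trim adaptors, merge pairs and lower the length filter to 25 bases.

For donor fraction, start with female recipients of male kidneys, where Y reads give a simple estimate. Other pairs need SNPs, so bank recipient blood and request donor DNA now. Record urinary infections too, as white cells dilute the donor signal.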